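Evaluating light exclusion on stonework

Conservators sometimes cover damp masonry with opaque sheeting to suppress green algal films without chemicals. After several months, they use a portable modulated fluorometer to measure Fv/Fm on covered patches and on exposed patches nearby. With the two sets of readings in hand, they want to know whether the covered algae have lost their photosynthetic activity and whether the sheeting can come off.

Fv/Fm is a ratio describing the potential efficiency of any photosystem II that still fluoresces, so it can stay near 0.5 after electron transport has become undetectable. Similar readings from covered and exposed stone therefore need not mean similar activity. The evidence for this mismatch comes from other algae, and a rapid light curve will show whether it applies to the wall.

Keep each patch dark for the same interval, no shorter than five minutes. With the probe fixed, deliver nine progressively brighter 20-second steps, chosen to saturate the exposed film. Take the fluorescence F and pulse-induced maximum Fm′ at every irradiance E, and obtain relative transport from rETR = 0.5 × E × (Fm′ − F)/Fm′.

Classify a patch as active only if transport can be measured. Check a null response against a blank and an actively growing patch. A survey lacking curves can document nothing beyond continued variable fluorescence.

Inactive films may be dormant. Before removing all the sheeting, uncover one area, keep it moist, and repeat the curves over a week or more.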